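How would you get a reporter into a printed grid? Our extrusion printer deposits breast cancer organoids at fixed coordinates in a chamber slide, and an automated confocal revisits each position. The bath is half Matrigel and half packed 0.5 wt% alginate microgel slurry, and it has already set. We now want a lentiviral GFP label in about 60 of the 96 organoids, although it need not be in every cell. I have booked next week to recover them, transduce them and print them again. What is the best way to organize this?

You can probably leave the grid intact and put the vector in the medium above it. Recovery would make sense with pure Matrigel, which permits almost no transduction once set. Your bath behaves very differently, even with Matrigel between the particles, and the small pores quoted for conventional alginate do not predict its performance. Vector access appears to be better, although nobody has established whether larger pores or weak protein binding is responsible.

Plan on a positive fraction of 0.8–0.9. If all 96 positions are imageable, that means roughly 75–85 labeled organoids, comfortably above your target, and you keep your coordinates.

That estimate rests on a single organoid type and reporter, so first try a few doses and exposure times on spare prints. Include pure Matrigel, suspension-transduced and vector-free controls. Wait a few days, then record the share of organoids that are green and the share of green cells in each, noting depth. If the suspension control works and the prints stay dark, check dose, print depth and microgel preparation before dismantling anything.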